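A tandem array can run for 100 kb and still slip past RepeatModeler and RepeatMasker. These programs search genomes for dispersed elements and short repeating units, so other repeats drop out of a total that looks perfectly believable. My note from this reading is that a total includes only the kinds a method recognises.

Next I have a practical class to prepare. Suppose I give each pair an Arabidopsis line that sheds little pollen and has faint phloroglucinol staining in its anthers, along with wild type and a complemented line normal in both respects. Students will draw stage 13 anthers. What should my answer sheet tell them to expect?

I'd be predicting from one selective readout, for which a change of kind looks like a drop in amount. Coniferaldehyde residues are my dispersed repeats, and the rest of the lignin is my uncounted arrays, though only the logic carries over. If I write "unlignified and closed", I may mark correct drawings wrong. Complementation doesn't help, since one gene can affect staining and fertility separately.

I can't fill in the answer yet. Almost colourless anthers can retain lignin autofluorescence, probably with altered composition, and split normally over aborted pollen. How commonly is unknown. Before the class I'll section stages 11 to 13 from three plants per line and stain with toluidine blue, looking for an open septum at 12 and stomium at 13. I'll also Alexander-stain whole anthers and check wall autofluorescence. "Failed dehiscence" goes on the sheet only if opening is absent or late with pollen inside.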